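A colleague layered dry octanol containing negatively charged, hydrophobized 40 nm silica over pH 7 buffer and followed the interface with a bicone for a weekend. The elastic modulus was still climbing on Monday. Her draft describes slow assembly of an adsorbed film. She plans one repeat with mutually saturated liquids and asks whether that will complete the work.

That repeat cannot establish adsorption. The usually negative interface can repel her silica, while water entering the octanol makes it aggregate and sink. The bicone reads the growing sediment as a stiffening film, and presaturation may hasten this. Because the evidence for this mechanism is indirect, she should stand dispersions in dry, partly wet and saturated octanol, and dry octanol over buffer, matching her cell's material, depth and run time. She should track haze and supernatant concentration, then compare pendant drop tension with a particle-free blank. Haze, unchanged tension and no plateau indicate probable sedimentation.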